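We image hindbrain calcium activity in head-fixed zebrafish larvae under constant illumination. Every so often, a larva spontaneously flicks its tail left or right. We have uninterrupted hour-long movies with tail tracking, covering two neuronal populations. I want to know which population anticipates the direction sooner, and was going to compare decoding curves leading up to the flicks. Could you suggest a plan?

These traces arise from fluctuating neural activity, smoothed by the indicator and occasionally accompanied by a flick. Selecting only stretches that end in flicks makes any directional difference persist backward, so the slower population can decode earlier without forecasting anything.

1. Base the comparison on regularly spaced, past-only windows from entire waiting periods. Label them left, right or no flick within several horizons, preserving natural frequencies.

2. For each population, calculate the held-out improvement in log loss over a model without imaging data. Hold out whole blocks, and assess direction and timing separately. This determines which horizons you can claim.

3. Cluster each population's activity into states and fit transitions at step Δt. Compare relaxation times, τ = −Δt/ln|λ|, where λ is the transition eigenvalue of second-largest magnitude.

4. Simulate those transitions, letting an independent random gate release flicks from direction-associated states at the observed rate. Compare your flick-aligned curves with this null, which permuted labels cannot supply.

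This approach rests on simple models, so try it first on simulated traces with and without real predictability.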